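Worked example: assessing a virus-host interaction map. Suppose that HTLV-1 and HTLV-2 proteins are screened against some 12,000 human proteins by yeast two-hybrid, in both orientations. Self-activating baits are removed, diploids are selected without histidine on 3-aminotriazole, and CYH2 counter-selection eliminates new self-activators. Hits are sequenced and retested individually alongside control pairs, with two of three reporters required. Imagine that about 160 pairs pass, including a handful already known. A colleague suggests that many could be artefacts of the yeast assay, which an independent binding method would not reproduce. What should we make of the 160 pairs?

Your colleague's concern is best weighed by asking how a pair could pass without binding. The main route is a bait that activates transcription alone, either from the outset or after acquiring a mutation. That matters with HTLV because Tax is a strong transcriptional activator. However, you removed self-activators, used 3-aminotriazole to suppress leaky HIS3 expression, and caught newly arising activators by CYH2 counter-selection. Sequencing and individual retesting with multiple reporters then address mistaken identities and chance growth. For many of the 160 to be artefacts of this kind, they would have to escape all those checks reproducibly, which is unlikely.

A second possibility is that some proteins are sticky as overexpressed fusions, or are bridged by a yeast protein. The reporters share one mechanism, so they would not exclude this. It probably explains a few pairs, and preys that recur with unrelated baits deserve a flag, but nothing here suggests it dominates. A viral protein with many partners is expected, particularly Tax. Finding only a handful of known pairs is also unsurprising, since earlier coverage is patchy and any one screen misses most interactions.

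Your colleague may well be right that many pairs would fail in another assay, but so do well-established interactions. At stringent thresholds, a single binary assay often recovers only roughly 20–40% of them, because tags, geometry and expression all matter. The meaningful comparison is with known interacting pairs and random pairs tested alongside yours.

I would treat the 160 as a credible, incomplete map in which most pairs reflect a real capacity to bind. If you test a random sample in an independent assay, I expect it to score about as often as the positive reference pairs and well above random ones. Which interactions occur and matter in infected T cells is a separate question for follow-up.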